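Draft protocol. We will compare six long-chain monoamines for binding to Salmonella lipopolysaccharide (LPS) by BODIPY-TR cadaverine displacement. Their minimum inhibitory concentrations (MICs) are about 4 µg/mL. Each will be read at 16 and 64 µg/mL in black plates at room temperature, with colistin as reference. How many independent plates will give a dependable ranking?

Comments. Before counting plates, notice that self-assembling molecules are being measured only in concentrated samples. Clustering can suppress a signal although the property of interest is intact. In nuclear magnetic resonance, for instance, a folded protein can appear unfolded because clumping wipes out the signals from its rigid core.

Our doses are four and sixteen times the MIC, and the vulnerable signal is that of the liberated probe. Replication could simply make an understated, even reversed, ranking more precise.

With E. coli LPS, monocationic amphiphiles can respond well at a quarter of the MIC but fade from roughly double the MIC, probably through probe quenching in mixed amphiphile–LPS micelles. Whether Salmonella LPS does this needs checking, so proceed in this order.

1. Titrate two compounds in twofold steps from 0.5 to 16 µg/mL under the final assay conditions. Include LPS, since compound and probe alone could miss the decline.
2. Unless the pilot indicates another range, adopt 0.5, 1, 2 and 4 µg/mL.
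3. Confirm that every curve climbs throughout, and report falling points without fitting them.
4. Set the number of plates from the variation between runs in that range, and rank at matched molarity.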